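A hasty reader, seeing pig staphylococci typed as "human", would conclude that farmers had infected their animals. But the three DNA variants used to type Staphylococcus aureus CC398 recognise only the livestock lineage common in Europe and North America. A separate Chinese animal lineage lacks them and lands in the human category.

Whenever a test knows only one variety, the others swell the default category.

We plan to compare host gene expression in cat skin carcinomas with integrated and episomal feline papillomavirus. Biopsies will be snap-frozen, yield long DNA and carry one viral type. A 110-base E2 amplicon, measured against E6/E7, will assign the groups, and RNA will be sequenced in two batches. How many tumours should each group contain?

Sample size depends on correct grouping, and here too one group is defined by failing to show a narrow marker.

| Bacterial typing | Tumour grouping |
|---|---|
| Livestock ancestry | Integration |
| Three variants | Loss of 110 bases |
| Chinese animal lineage | Breaks elsewhere |
| "Human" by default | "Episomal" by default |

Integrated tumours would contaminate the episomal group and shrink any real difference, which more replicates would not undo. This misclassification occurs with cervical HPV, but in cats it is a suspicion to test.

The bacteria need a genome tree, whereas this assay needs wider coverage, since it sees a break only when an amplicon is interrupted. In a pilot, tile E1 through L1, including the late genes, with closely abutting 1–2 kb amplicons and a similarly long E6/E7 reference. Call integration when any tile falls below the range of intact controls. Confirm a subset by junction sequencing, then calculate tumour numbers from the revised groups.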